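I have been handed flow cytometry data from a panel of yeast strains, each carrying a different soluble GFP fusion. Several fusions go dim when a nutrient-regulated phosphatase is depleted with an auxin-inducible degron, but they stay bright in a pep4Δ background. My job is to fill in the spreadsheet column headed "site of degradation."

Whole-cell brightness cannot tell me the compartment. Deleting PEP4 might protect these proteins by shifting nutrient signaling, an unproven possibility that these data cannot exclude. I will image each hit with CMAC to see whether the preserved signal is vacuolar. After phosphatase depletion, I will also check Pep4-positive cells for luminal fluorescence and free GFP near 27 kDa, then compare both backgrounds for phosphatase-sensitive band shifts that would hint at an altered trigger. I will enter "vacuole" only for luminal accumulation with Pep4-dependent GFP release. Cytoplasmic hits get "Pep4-dependent, site unresolved."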